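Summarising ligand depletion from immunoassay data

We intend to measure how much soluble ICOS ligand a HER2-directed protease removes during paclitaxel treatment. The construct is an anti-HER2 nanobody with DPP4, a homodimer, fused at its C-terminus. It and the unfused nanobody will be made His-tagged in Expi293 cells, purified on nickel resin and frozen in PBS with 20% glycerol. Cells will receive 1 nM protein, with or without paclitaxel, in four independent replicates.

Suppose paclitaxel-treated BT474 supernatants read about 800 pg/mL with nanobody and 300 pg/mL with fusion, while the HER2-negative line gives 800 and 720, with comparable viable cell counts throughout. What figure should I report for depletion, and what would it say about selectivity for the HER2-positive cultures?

I picture the fusion from the moment it is thawed and diluted into medium. It has been folded and glycosylated by mammalian cells, the glycerol is diluted away, and the DPP4 dimer is a robust extracellular enzyme. In a BT474 well it meets abundant HER2 and accumulates at the surfaces releasing ligand. In the negative culture it remains dispersed at 1 nM.

Could the enzyme obstruct the nanobody? A nanobody's C-terminus lies at the opposite end from its binding loops, so fusion there is usually well tolerated, and dimerisation supplies two binding sites that should help retention. Weaker binding would also tend to shrink the difference between the lines, whereas the difference here is large. I see little reason to reject the unfused nanobody as the reference.

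Then I follow the ligand into the immunoassay. DPP4 trims N-terminal dipeptides, and the antibodies report whether their epitopes remain available. A trimmed molecule could still be counted, while one that loses an epitope could remain in solution. That leaves the measured comparison intact, but means I should describe the quantity as immunoreactive ligand, without claiming complete degradation or loss of function. Comparable viable counts and matching 800 pg/mL references make the two cultures reasonable to compare.

I would report (800 − 300)/800, or about 63% depletion of immunoreactive soluble ICOS ligand in paclitaxel-treated BT474 cultures relative to nanobody alone, against 10% in the HER2-negative line. That is 500 versus 80 pg/mL, a difference of about 53 percentage points, and it supports preferential depletion in the HER2-positive cultures. I would give that difference with its interval rather than lean on the roughly sixfold ratio, whose denominator is close to assay noise. Competition with excess free nanobody would confirm that HER2 binding causes the preference.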